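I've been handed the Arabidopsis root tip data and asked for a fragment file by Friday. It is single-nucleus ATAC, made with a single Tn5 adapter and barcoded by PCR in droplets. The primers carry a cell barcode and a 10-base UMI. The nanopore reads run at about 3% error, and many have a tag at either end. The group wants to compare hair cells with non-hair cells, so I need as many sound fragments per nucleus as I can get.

My first instinct is that two random 10-base UMIs should coincide once in a million reads. But these ends aren't independent. One adapter gives each strand complementary ends, which probably pair so that the strand copies its own tag. I should therefore expect mostly matches and treat them as good reads. The rough figure of 80% applies to mammalian cells on one platform. Plants should behave similarly, since the cause lies in the adapter, but I'll measure our split.

I'll reverse-complement the far tag and reconcile cell barcodes, parking unresolvable conflicts as possible chimeras. Exact UMI comparison would catch only 0.97^20, or about 54%, of true copies, so I need edit distances. Shuffling UMIs within each nucleus will give me a background, and my cutoff will sit where hardly any shuffled pairs pass. If matches look rare, I'll suspect my orientation or extraction first.

Matched copies can correct each other, once I've checked that their UMIs are diverse and their inserts align once. Unmatched and single-barcode reads stay in too. Friday's file gets one row per cell barcode and pair of insertion coordinates.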